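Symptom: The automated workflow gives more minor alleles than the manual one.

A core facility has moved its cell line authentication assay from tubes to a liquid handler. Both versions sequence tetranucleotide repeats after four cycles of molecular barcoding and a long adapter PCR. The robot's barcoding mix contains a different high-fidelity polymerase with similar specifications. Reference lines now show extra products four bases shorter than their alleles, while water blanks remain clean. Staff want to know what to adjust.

Likely cause: The new barcoding polymerase may slip more often. Enzymes that share proofreading and a DNA-binding domain can differ about twofold in stutter, with SuperFi II tending to exceed Phusion Hot Start II. Support for that ranking is limited, so confirm the cause locally.

Test: Prepare one known single-source DNA with both barcoding mixes, by hand and on the robot, using one adapter enzyme throughout. For each locus, calculate the share of assigned reads that are one repeat short. Recalculate on consensuses from families with three or more reads. An excess that follows the mix points to the chemistry. Incorrect families containing no true sequence further implicate barcoding.

Remedy: Restore the earlier enzyme, or adopt whichever candidate stutters least while giving enough on-target reads. Establish fresh thresholds, and check them with every new lot.

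Why other fixes disappoint: The adapter PCR has more cycles, but changing its enzyme can do less, even for uncollapsed reads. Consensus removes roughly two thirds of stutter with either mix, yet early slips can fill entire families, and the worse mix stays proportionally worse.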